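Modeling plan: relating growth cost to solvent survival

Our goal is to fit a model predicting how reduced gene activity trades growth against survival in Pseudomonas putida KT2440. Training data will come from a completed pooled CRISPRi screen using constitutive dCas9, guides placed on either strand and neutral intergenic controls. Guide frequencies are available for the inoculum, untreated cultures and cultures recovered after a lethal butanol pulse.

Training only on strong coding-strand guides would omit ribosomal genes, whose strong guides vanish before exposure. For such essential genes, we will enter template-strand guides as separately labeled partial loss-of-function alleles, never averaging across strands.

Each entry will carry log2(untreated/inoculum) and log2(butanol/untreated), centered on intergenic controls. Before fitting, we will check whether mild ribosomal knockdowns collectively shift toward tolerance. This expectation comes from antibiotics in one species and needs testing for butanol. Because unequal doublings can create an apparent tradeoff, absolute colony counts must confirm the protection.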